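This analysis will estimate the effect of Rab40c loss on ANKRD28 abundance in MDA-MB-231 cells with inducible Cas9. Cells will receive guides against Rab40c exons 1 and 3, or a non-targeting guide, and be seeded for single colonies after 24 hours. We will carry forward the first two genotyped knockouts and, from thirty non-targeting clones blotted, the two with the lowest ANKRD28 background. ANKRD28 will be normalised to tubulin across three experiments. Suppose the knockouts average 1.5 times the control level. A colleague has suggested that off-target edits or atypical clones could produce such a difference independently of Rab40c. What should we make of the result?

I'll take the colleague's suggestion first. An off-target edit would have to raise ANKRD28 specifically, which seems unlikely, especially if independent knockouts agree. Ordinary clonal variation is more credible with only two clones per group, but by itself it could push the ratio either way.

Then I notice that the groups are chosen differently. The knockouts are taken as they come, while the controls are the lowest two of thirty for the very protein being measured. That ANKRD28 "background" is the baseline of the comparison, so choosing it low inflates the ratio even if Rab40c does nothing.

How much could that contribute? For a roughly normal spread, the lowest two of thirty average about 1.8 standard deviations below the mean. If real variation between clones is around 18%, these controls would sit at about two-thirds of the typical level, and perfectly ordinary knockouts would read 1.5 times higher. That much variation is quite plausible in MDA-MB-231 clones. The part of the ranking caused by blot noise would fade on repetition, but stable clonal differences would persist through all three experiments, and tubulin cannot correct them.

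I would not take the 1.5-fold result as evidence that Rab40c loss raises ANKRD28, because control selection could account for all of it. A real effect remains possible, but this comparison cannot size it. I would compare the knockouts with the whole distribution of thirty controls, then use several randomly chosen clones per group or edited pools, and test whether restoring Rab40c lowers ANKRD28.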